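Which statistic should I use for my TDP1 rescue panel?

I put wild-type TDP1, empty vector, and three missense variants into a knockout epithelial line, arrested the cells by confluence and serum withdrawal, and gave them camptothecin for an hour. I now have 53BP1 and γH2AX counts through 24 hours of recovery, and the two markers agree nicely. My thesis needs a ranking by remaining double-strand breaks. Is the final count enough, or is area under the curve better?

Best answer: Neither can establish that ranking. You need neutral comets on all five lines, most importantly any that look repaired. Foci show signaling, and both of your markers can disappear while breaks remain in one genotype but not another. They agree partly because they share a pathway, so your worst variant could look nearly normal.

1. Pilot the dose, beginning at 25 µM camptothecin for one hour, until tails are obvious but unsaturated.
2. Harvest before treatment, at washout, and after 24 hours without serum, with matching vehicle samples.
3. Embed the cells, lyse them, and run at 0.5 V/cm for one hour in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Log apoptotic-looking comets separately, as cell death also breaks DNA.
4. In each of at least three independent experiments, compute E(t) = treated mean tail moment − control mean tail moment, where t is hours after washout. Rank on E(24), report E(24)/E(0) as the fraction remaining, and tie lines you cannot separate.
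5. Repeat the staining alongside at the identical dose and times, with earlier points for kinetics. Call any decline "foci clearance" until you have physical evidence of repair.
6. Resolve conflicts by premature chromosome condensation. Fuse about five recovered cells per mitotic cell in 50% polyethylene glycol, incubate with demecolcine for one hour at 37 °C, spread, and stain with Giemsa. Count fragments above the untreated level.

Where tails and fragments outlast foci, report unrepaired breaks that foci missed. Compare inactive variants with empty vector too, because a dead enzyme may block backup repair.

The evidence for reversed rankings is limited, with dose and expression differences as possible contributors, so check your variants' protein levels. Impaired signaling is an untested explanation, and there is no correction factor for your counts. Foci remain useful in validated genotypes and below comet sensitivity, where absent tails do not prove complete repair.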